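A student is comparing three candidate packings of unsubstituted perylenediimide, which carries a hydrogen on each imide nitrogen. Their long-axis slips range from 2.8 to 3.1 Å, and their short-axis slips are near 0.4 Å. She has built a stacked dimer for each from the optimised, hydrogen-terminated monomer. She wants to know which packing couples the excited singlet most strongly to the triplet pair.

**When do hydrogen-terminated models give misleading couplings?**

They mislead when they omit side chains lying over the neighbour's π core. Such contacts can change the coupling up to about twofold, and keeping them takes at least an ethyl group.

**Does that apply here?**

It does not. These slips would be a warning in an alkylated derivative, but her compound has no side chains, so her model omits nothing.

**How should she proceed?**

She should compute and compare the three couplings using the dimers as built. Adding ethyl would introduce contacts that her material lacks.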